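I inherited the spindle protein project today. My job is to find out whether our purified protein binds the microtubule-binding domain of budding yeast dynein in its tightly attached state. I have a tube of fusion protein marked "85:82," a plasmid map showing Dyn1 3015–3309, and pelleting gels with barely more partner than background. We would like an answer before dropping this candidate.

I can't trust that label. Starting at 3015 gives the weak 89:82 stalk alignment, which can recruit less partner even at equal microtubule occupancy, so loading more may not help.

I'll graft Dyn1 3097–3220 directly between 23 outgoing and 29 returning helix residues of seryl-tRNA synthetase, within that scaffold and without linkers. After confirming a microtubule Kd near 1 µM, I'll titrate both fusions against fixed partner and plot recruitment against bound fusion. Until then, those faint bands give me no reason to drop the candidate.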